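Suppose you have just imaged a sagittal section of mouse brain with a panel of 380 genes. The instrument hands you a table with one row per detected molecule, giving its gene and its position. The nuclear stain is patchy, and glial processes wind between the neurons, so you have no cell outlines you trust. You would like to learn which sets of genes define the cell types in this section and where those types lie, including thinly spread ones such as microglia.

You can do this by summing transcripts into square bins and running independent component analysis, or ICA. Your biggest decision is the bin width.

You will be tempted by 10 µm, about one cell across. But such bins mostly hold sparse fragments, probably with too few transcripts for a cell type's markers to vary together, and many components end up describing one gene. ICA separates overlapping sources, so it can tolerate mixed bins. At about 40 µm, microglia can still emerge with a multigene signature. Start there, but test it, because the evidence for that number comes from few tissues.

First, grid the section at 10, 20, 30, 40, 60 and 90 µm, and drop bins with fewer than five transcripts.

Second, normalize each grid with sctransform, keep every gene, and run FastICA with about 100 components. You can merge extras later, whereas too few leave signals combined.

Third, flip each component so its most extreme weight is positive, and keep those with kurtosis above 3.

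Fourth, within each component, calculate z = (loading − mean loading) / standard deviation of loadings. Genes with |z| ≥ 3 are its contributors.

Fifth, and this is the step that decides things, plot against width the fraction of components with one contributor and the fraction with at most three. Find where these climb sharply as bins shrink. Choose a width safely above that point which still resolves the anatomy you need.

Please don't choose by the highest kurtosis, which rises even as components lose their meaning. Stability and purity can fool you too, since one abundant gene can be very reproducible and an almost empty bin looks pure.

Finally, annotate components from their genes and maps, confirming that microglia have several coherent markers. Merge duplicates, discard artifacts, uninterpretable signals and those confined to a few bins, and cluster on the rest. Clusters may be neighborhoods, so read cell types from component weights. Questions about individual cells still need segmentation.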